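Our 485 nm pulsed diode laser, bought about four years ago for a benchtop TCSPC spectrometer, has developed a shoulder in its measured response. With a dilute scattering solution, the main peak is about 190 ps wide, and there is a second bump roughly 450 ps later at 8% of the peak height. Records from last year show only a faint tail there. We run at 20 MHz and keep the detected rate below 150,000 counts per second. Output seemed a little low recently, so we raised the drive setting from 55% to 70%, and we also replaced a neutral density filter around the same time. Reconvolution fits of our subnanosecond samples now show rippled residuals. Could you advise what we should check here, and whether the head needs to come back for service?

The higher drive setting is the likeliest cause, and the head probably doesn't need service. Gain-switched diodes driven well above threshold commonly develop a shoulder or second pulse a few hundred picoseconds after the first. Your count rate is under 1% of the repetition rate, so pile-up is not a concern.

I would check these in order:

1. Record the response at 70%, 55% and a few settings either side, keeping the count rate similar with the slits or an iris. If the bump shrinks relative to the main peak as you lower the drive, use the highest setting that gives a clean pulse.
2. If the bump stays near 8%, suspect a reflection from the new filter. A 450 ps delay corresponds to a round trip between surfaces about 7 cm apart. Tilt the filter a few degrees or move it along the beam, and see whether the bump fades or shifts. An absorptive filter is less troublesome than a metallic one.
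3. If neither helps, reseat the sync and detector cables and compare the detector voltage and discriminator settings with last year's. Photomultipliers can produce late secondary peaks, and a bump at the same delay with another laser points to the detection side.
4. Investigate the low output separately. Measure power directly at the head at 55% and 20 MHz after 20 minutes of warm-up, and compare it with your records or the test sheet. If it is normal, check alignment, dirty optics and the new filter's density.

Contact the manufacturer if power at the head has clearly fallen, or if the laser's shoulder persists at the lowest usable drive. Send them the drive series and power readings.

Reconvolution can handle a stable shoulder, so the ripples may mean your response and samples were recorded under different conditions. Measure them back to back with identical drive and filters, and let the time shift float in the fit.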